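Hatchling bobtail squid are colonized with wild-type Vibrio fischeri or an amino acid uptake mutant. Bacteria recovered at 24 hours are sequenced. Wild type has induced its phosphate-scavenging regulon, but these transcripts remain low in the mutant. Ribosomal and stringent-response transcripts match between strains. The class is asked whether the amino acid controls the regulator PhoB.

**1. What would a quick "yes" get wrong?**

It could mistake general unresponsiveness for specific regulation.

**2. Don't the matching transcripts exclude that?**

No. They show relative abundance, which can persist without synthesis.

**3. What should come first?**

Give both strains an unrelated inducible reporter, verified in culture. Induce separate squid soon after colonization and at 24 hours, with vehicle controls and viable counts. Divide responders by all independently labeled bacteria. If living mutants respond only early while wild type still responds, infer quiescence. The precedent is one species in macrophages, so test before assuming it.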